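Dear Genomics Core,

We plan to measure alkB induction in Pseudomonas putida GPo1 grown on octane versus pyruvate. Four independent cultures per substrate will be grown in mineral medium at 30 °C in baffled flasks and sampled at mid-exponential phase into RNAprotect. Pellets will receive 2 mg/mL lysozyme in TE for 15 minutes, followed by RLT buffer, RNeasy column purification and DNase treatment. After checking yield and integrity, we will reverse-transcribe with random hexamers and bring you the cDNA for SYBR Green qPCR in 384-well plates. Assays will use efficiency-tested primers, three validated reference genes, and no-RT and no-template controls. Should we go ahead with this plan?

Let us follow the RNA from flask to plate. Lysozyme followed by RLT works well on ordinary Gram-negative bacteria, provided the enzyme can reach a thin cell wall. P. putida fits that description: EDTA in the TE loosens its outer membrane, lysozyme attacks the peptidoglycan, and guanidinium completes lysis while inactivating RNases. Fifteen minutes at 2 mg/mL should be ample.

Could growth on octane change that? GPo1 alters its membrane lipids and can store polyhydroxyalkanoate granules, but neither creates a tougher wall. Heavy storage is also favoured by nutrient limitation, whereas we are sampling in mid-exponential phase. Residual octane should mostly leave with the supernatant and column washes, and our yield and integrity checks would expose a serious extraction problem. Octane is volatile, so induction could fade during handling, but sampling into RNAprotect stabilizes the transcripts promptly.

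Then we come to the target. The alkB gene sits on the OCT plasmid, whose DNA would amplify just like cDNA. DNase treatment addresses that, and the no-RT controls will show whether any remains, which matters most in the low-expression pyruvate samples. Wholesale plasmid loss during a short culture on pyruvate is unlikely for this naturally maintained plasmid. Random hexamers suit bacterial messages, which lack stable poly(A) tails.

Finally, the two substrates may support different growth rates and shift housekeeping expression. That would be worrying with one assumed reference gene, but we have three validated ones, along with tested primer efficiencies. Catabolite repression by pyruvate cannot mask induction because the substrates are supplied separately. Pyruvate gives us a reasonable uninduced baseline, even if a very low signal there makes the exact fold change less precise.

I am fairly confident that none of these risks is large enough to warrant a change. Please go ahead as planned, and the result should give a sound measure of alkB expression on octane relative to pyruvate.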